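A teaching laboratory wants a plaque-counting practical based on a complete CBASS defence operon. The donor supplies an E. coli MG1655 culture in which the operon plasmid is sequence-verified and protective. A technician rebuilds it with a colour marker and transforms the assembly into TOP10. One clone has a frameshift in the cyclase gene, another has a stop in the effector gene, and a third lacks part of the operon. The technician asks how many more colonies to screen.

Question 1. Is further screening the best next move?

No. Different changes that all disable the system suggest selection against its activity, so the host should be suspected first. A strain can take up DNA very well yet tolerate a defence operon poorly, in which case more colonies may simply supply more broken plasmids.

Question 2. How should the construct be recovered and checked?

Transform fresh assembly directly into the donor's MG1655 background, using plasmid-free cells, because it is known to maintain the active system. Accept the lower efficiency. Sequence several complete plasmids and keep a correct clone in that host. In at least three biological replicates, calculate protection as the titre on empty vector divided by the titre on the construct, with the original plasmid alongside.

Question 3. How could the explanation be tested?

The evidence behind it is limited, so put unmodified and marked assemblies into both strains. Damage to both only in TOP10 supports host intolerance. Damage only to the marked version implicates the modification, while an identical recurring error points to a template or primer.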